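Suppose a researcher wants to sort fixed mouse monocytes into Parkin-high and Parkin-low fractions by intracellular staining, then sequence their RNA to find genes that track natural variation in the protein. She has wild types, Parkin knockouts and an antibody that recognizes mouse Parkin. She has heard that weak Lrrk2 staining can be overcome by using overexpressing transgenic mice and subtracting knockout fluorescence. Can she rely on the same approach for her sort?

When a stain cannot resolve its target, the brightest and dimmest cells differ mainly in background, and sequencing them reveals little about the protein. Wild-type mouse spleen presents this problem with conjugated c41-2, because it holds too little Lrrk2. WT-Lrrk2 BAC mice do give a myeloid signal, measured by subtracting the matching knockout median and reported as overexpression.

Whether Parkin needs such a remedy, or would respond to it, has to be established with Parkin. Even a successful transgenic sort would rank cells by overexpressed protein, which need not follow natural variation. Subtracting a median also leaves their ranking unchanged.

The researcher should titrate her antibody on monocytes from two or three wild types and knockouts in one run, using her intended fixation and including Parkin-overexpressing cells. If wild types separate clearly, she can set gates against the knockout distribution. If only the positive control stains, she should drop this sort and try immunoblotting for native levels. Given her question, she should pilot wild types before ordering transgenics or sequencing.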